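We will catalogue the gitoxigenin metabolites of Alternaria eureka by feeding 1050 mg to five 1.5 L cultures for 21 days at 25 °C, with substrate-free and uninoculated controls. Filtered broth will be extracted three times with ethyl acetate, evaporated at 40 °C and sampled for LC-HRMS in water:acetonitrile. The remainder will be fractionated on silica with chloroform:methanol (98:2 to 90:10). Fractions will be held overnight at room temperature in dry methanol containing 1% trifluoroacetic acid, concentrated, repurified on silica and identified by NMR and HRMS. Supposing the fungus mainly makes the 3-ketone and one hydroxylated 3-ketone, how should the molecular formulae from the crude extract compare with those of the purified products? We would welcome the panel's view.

Extraction and silica purification preserve molecular formulae only if the compounds are inert to every solvent along the way. Traces of trifluoroacetic acid are usually tolerated in aqueous chromatography, where water keeps ketones as ketones. An overnight hold in dry acidic methanol is different, because these are ketal-forming conditions. Gitoxigenin itself has no ketone, but both proposed metabolites have an unhindered, saturated 3-ketone, a type that readily forms a dimethyl ketal.

With methanol in vast excess and little water present, substantial or predominant conversion is likely. Moisture during concentration and silica chromatography may reverse some of it, but such ketals commonly survive isolation. Neither control would expose the artefact, since neither contains the fungal ketones.

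Acid could also eliminate the 14- and 16-hydroxyl groups, giving losses of 18.011 Da each. This deserves checking, but it generally needs stronger acid or heat and is probably secondary here.

The two sets of formulae should therefore differ. From gitoxigenin, C23H34O5, the crude extract should show the 3-ketone, C23H32O5 (neutral mass 388.225), and its hydroxylated form, C23H32O6 (404.220). The purified products will probably be largely their 3,3-dimethyl ketals, C25H38O6 (434.267) and C25H38O7 (450.262), each heavier by C2H6O, or 46.042 Da, possibly alongside residual ketone. NMR should show two methoxy singlets near 3.1–3.2 ppm and a carbon near 100 ppm replacing the ketone near 212 ppm. These are work-up artefacts and should not be catalogued as fungal metabolites. The acidic methanol hold should be omitted, fractions stored cold and neutral, and each isolate matched to the crude LC-HRMS profile.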